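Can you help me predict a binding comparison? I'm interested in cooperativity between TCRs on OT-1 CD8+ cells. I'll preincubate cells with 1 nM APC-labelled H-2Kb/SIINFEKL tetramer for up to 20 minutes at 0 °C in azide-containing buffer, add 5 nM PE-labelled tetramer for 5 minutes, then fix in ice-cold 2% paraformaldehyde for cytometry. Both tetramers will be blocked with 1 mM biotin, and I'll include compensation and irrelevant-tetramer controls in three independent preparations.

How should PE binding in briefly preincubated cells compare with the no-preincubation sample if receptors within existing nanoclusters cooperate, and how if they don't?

Suppose I saw extra PE binding, called it cooperativity, and was wrong despite clean controls. What could they have missed? The first tetramer might have gathered receptors into larger clusters, increasing avidity for the second, which an irrelevant tetramer would never do. That would require substantial redistribution within minutes, leaving unoccupied receptors more densely packed. At 0 °C with azide, lateral movement is slow and active transport and trafficking are essentially stopped. A tetramer can bridge nearby receptors, but it occupies those it gathers, so I think this explanation is unlikely.

Could I instead miss real cooperativity because the first tetramer takes up the sites? That would require appreciable occupancy, whereas a brief exposure to 1 nM should leave most receptors free. Competition matters more towards 20 minutes, and the APC signal will track it. Direct bridging between the two reagents is also unlikely, since biotin blocks spare streptavidin sites.

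If receptors within existing nanoclusters cooperate, I expect briefly preincubated cells to bind more PE tetramer than the no-preincubation sample, despite some sites already being occupied. That enhancement may fade at longer times. If they bind independently, PE should be unchanged or slightly lower at first and decline as APC binding accumulates, with no rise above baseline.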